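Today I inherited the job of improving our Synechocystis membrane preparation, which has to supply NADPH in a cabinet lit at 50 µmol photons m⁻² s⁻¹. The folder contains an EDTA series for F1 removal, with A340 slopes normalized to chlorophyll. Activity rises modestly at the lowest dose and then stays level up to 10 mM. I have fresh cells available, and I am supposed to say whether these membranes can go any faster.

What catches my eye is that these are cyanobacterial membranes in weak light. They depend on phycobilisomes, which EDTA detaches along with F1. Higher doses relieve proton backpressure but cost photons, so the level stretch may be a false ceiling. Normalizing hides this, since phycobilisomes contain no chlorophyll. I need to strip thoroughly and then return the antennae, which should turn a gain of about a third into roughly a doubling.

I'll purify phycobilisomes first, in 0.8 M potassium phosphate, pH 7.0, at 20 °C. Lysate gets 2% Triton X-100 for 30 minutes, clarification, and a 0.25–2 M sucrose step gradient (150,000 × g, 16 hours). I want the blue band between 0.75 and 1.0 M. In mg/mL, phycocyanin is (A615 − 0.474 × A652)/5.34 and allophycocyanin is (A652 − 0.208 × A615)/5.09.

Next I'll suspend membranes at 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. They get 10 mM EDTA for an hour at 4 °C, then six 30-second sonications on ice at 50% duty. Two washes follow (150,000 × g, one hour), with 10 mM MgCl₂ replacing EDTA from then on.

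The decisive step applies to unstripped controls too. Each milliliter gets membranes containing 5 µg chlorophyll and phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 minutes in darkness at room temperature, I'll pellet the membranes and discard unbound antennae.

I'll follow A340 against a dark control at 30 °C, using 5 µg chlorophyll/mL, 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin (20 µM inhibits), and raise the antenna dose until rates level off.

My benchmarks are reconstituted, unstripped membranes with 2 mM ADP, with and without 5 µM FCCP. Falling short of FCCP suggests leftover F1 or damage, so I'll immunoblot for F1 and phycobiliproteins. Less EDTA might work too, which I'll test with antennae restored.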